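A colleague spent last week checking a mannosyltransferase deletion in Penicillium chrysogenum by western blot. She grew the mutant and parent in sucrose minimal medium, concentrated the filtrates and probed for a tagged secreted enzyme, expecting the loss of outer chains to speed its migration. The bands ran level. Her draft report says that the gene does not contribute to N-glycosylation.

That conclusion is premature, because nothing shows that the parent built outer chains in this medium. Some fungi make them only under certain conditions, and the right ones here are unknown. She should compare both strains in minimal medium and several broths, including Sabouraud, with uninoculated controls and a constitutively expressed complement. She should profile total secreted glycans, since one protein can miss the change. Parental peaks absent from mutant and blank, and restored by complementation, establish a contribution. Extra peaks in the complement alone indicate a working enzyme that her media probably fail to induce.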